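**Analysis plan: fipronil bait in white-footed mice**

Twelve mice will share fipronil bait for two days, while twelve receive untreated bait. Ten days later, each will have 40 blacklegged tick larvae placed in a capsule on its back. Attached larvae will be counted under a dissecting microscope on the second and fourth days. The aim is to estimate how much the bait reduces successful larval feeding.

Subtracting attachment counts could wrongly indicate 100% efficacy, because many larvae feed unseen and newly visible ones mask departures. We will instead cage mice individually over water and collect replete larvae twice daily from infestation through day 4, continuing until feeding ends. Efficacy will be 100 × (C − T) / C, using mean replete counts per control (C) and treated (T) mouse. After about eight weeks, we will recalculate with molted nymphs. Each mouse's yield will be reported with its plasma fipronil sulfone, since one underdosed mouse can produce every survivor.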